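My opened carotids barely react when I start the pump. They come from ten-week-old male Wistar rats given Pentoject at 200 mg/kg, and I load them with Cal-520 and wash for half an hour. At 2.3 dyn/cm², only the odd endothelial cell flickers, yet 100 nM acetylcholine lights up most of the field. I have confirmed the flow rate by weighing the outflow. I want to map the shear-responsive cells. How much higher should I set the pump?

Leave the pump alone and change how the rats are killed. Pentoject can leave endothelium unresponsive to flow long after washing, with its acetylcholine response still looking healthy. For your next few animals, use gradual-fill CO₂ under your approved protocol, followed by femoral exsanguination. Run the same shear without agonist, and expect almost the whole field to respond. This rests on a single laboratory's evidence, so let that repeat settle your case. Should you need a barbiturate, Euthatal is a reasonable candidate, but adopt it only once its flow responses match those after CO₂.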